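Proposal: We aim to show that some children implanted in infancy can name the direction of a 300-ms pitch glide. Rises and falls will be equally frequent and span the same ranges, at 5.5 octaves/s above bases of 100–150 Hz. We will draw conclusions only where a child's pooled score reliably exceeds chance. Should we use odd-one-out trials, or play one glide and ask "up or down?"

Review: A verbal label can be driven by something besides the property it names, and the score then mixes the two. Here the intruder is pitch height. Listeners lean towards "up" for high sounds, even falling ones, which distorts thresholds and usually argues for odd-one-out.

These children may well do that. But every range occurs equally often in both directions, so each rise answered correctly through height alone is offset by a fall answered wrongly. A child using only overall height has an expected pooled score of 50% (judging just the starting or ending pitch is a separate strategy, which can yield correct names without hearing movement). The habit may cost correct answers, but it cannot manufacture the one result you intend to interpret.

Use up/down, since odd-one-out would not demonstrate naming. Shuffle the trials, and test each child's total against 50% as planned.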